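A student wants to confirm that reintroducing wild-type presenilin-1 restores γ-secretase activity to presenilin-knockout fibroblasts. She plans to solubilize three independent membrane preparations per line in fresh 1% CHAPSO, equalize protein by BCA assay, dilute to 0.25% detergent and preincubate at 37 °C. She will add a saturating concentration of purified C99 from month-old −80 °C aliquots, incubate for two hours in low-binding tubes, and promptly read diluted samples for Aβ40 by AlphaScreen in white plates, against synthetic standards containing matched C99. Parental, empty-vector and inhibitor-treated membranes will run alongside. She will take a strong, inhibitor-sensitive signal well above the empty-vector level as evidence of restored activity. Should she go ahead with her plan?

Because γ-secretase needs an intact four-subunit complex, I look first at the detergent. CHAPSO at 1% extracts the complex without readily dissociating it, and dilution to 0.25% allows cleavage. Purified enzyme often needs added phospholipid, but these crude extracts bring their own lipids, and the parental membranes will show whether the conditions support activity.

Next I consider whether Aβ40 signal could appear without restored enzyme. C99 contains the Aβ sequence and could compete for one assay antibody, but Aβ40 detection depends on the new end created by cleavage. Matched C99 in the standards accounts for competition and cross-reactivity, while sample dilution reduces detergent interference and the chance of overloading the beads. Pre-existing peptide or cleavage by other proteases should also appear in the inhibitor-treated samples. Any remaining presenilin-2 activity would appear in the empty-vector line, which she requires the signal to exceed clearly.

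Could she miss a real rescue? C99 can aggregate, but a month in aliquots at −80 °C is unlikely to ruin it, and a failed parental reaction would reveal the problem. Low-binding tubes and prompt reading limit product loss.

I also wonder about saturating substrate and a single two-hour endpoint. These could conceal differences in affinity or initial rate, and Aβ40 alone says little about processivity. Those limitations would matter for comparing subtle presenilin mutants, but she is asking whether wild-type protein brings activity back. Equalizing total protein suits that question, since forming mature complexes is part of the rescue.

I would tell her to go ahead as planned. I am confident that the risk of a misleading positive is low, and that a strong, inhibitor-sensitive signal well above the empty-vector level would support restored γ-secretase activity.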